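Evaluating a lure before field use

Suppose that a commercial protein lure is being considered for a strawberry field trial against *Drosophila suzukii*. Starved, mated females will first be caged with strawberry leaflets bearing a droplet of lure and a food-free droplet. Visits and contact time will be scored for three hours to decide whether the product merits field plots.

Convention calls for a single blank, yet the choice of blank may decide the outcome. In such cages, plain agar receives at least five times the visits and over ten times the contact time of water, for unknown reasons. A protein lure may fail to exceed it clearly.

Using equal volumes, run about eight cages each of lure against 12% agar, lure against replenished water, and agar against replenished water. Retain water if the blanks perform alike. If they yield different verdicts on the lure, report both before committing field plots.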